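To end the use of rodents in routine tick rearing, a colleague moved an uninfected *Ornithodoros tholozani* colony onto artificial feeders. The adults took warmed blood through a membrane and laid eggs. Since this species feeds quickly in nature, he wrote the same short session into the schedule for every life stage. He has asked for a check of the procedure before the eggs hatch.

The schedule is likely to stall at the larvae, which do not readily feed through a membrane, apparently because of their size. They will engorge when left directly in blood overnight. Wait until 14–32 days after hatching, then immerse groups of five in 100 µL of heparinized bovine blood at 35°C. Next morning, give them three washes in phosphate-buffered saline, dry them on tissue and move each fed larva to its own ventilated tube. These settings work but may not be optimal, so begin small and expand once nymphs appear.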